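Seeing an enzyme cut a highly methylated pectin fastest, a hasty reader concludes that it prefers methylation. Yet commercial pectins also differ in chain length, and shorter ones are often cut faster. Although that link is only correlational, the favoured product may simply be the most fragmented. A measurement that responds to two properties cannot be credited to just one.

Exercise

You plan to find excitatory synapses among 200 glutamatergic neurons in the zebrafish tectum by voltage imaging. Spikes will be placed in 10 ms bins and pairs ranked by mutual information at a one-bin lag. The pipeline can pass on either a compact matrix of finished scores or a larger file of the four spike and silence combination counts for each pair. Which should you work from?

Solution

The compact matrix merges different relationships into one number, so cases can rank highly for an unwanted reason. Mutual information corresponds to cleavage rate, excitation to methylation, and anticorrelation to short chains: a spike that predicts silence also earns a high score. In simulated networks, such pairs can crowd the top ranks even among excitatory cells, and most are unconnected. If the tectum behaves similarly, you would report false synapses.

Chain length needs a separate measurement, but here the counts already hold what you need, so choose the larger file. Calculate n11·n00 − n10·n01, where the digits mark firing (1) or silence (0) in the source's bin and the target's next bin. Its sign is that of the lagged correlation. Check what fraction of top scorers are negative, and keep only positive pairs before correcting for background activity. If timing is precise and delays vary, first scan lags in roughly 1 ms bins and take the sign at each cross-correlation peak, checking this untested combination in simulations.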